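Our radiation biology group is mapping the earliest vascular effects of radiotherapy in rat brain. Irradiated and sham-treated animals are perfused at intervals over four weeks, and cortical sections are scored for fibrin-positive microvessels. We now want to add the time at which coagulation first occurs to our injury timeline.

Each score arises after a flush has emptied the vessels, leaving firmly attached material. Drifting, short-lived coagula would probably be lost, delaying apparent onset.

1. Date onset by early live imaging with fluorescent fibrinogen in irradiated and sham rats, because this keeps mobile coagula observable.
2. Withhold heparin, since it suppresses their formation.
3. Perfuse and stain those brains afterwards. The loss is unproven in this setting, so check whether coagula seen alive are missing.
4. Enter first coagula and first lodged deposits separately on the timeline, because they may be different stages.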